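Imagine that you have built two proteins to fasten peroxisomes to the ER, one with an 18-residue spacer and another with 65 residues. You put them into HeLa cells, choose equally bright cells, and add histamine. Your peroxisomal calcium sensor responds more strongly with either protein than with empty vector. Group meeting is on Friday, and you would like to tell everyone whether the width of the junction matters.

Would you say it doesn't? Remember, ACBD5 is still holding those organelles together. Knock it down, and perhaps only one protein rescues uptake. So run both, plus a non-bridging control, with and without knockdown, and test the interaction across independent transfections.

Then look at your images. Spacers can change delivery to peroxisomes and crowd peroxisomes around the nucleus, even in equally bright cells. Compare at similar peroxisomal signal and nuclear distance. Evidence here is sparse, so try it on a small scale first. On Friday, you can speak only about constructs, because you haven't isolated width.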